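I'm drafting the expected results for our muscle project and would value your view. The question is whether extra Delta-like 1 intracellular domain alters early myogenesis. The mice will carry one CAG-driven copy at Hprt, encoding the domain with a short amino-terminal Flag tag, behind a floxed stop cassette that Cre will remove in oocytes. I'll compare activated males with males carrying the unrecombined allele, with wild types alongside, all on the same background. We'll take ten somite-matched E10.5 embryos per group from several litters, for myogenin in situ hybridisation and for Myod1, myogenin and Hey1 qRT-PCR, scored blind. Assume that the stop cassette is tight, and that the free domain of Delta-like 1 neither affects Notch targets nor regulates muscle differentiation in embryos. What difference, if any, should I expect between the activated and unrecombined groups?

Your activated embryos will make a tagged fragment, so it is worth asking whether Flag could change the outcome. The tag is charged and alters the amino terminus, which could affect stability or binding. Under your assumption, however, there is no relevant activity for it to mask, and stabilising an inactive fragment should do little. It would have to create a new activity strong enough to shift myogenesis, which is unlikely for an eight-residue epitope.

The genetic comparison is also well matched. Both transgenic groups carry the insertion at Hprt, males avoid X-inactivation mosaicism, and a tight stop cassette keeps the unrecombined group silent. Somite matching removes most of the timing variation that would otherwise affect these rapidly rising muscle transcripts.

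You should expect no systematic difference between activated and unrecombined males. Myogenin staining should show the same myotomal pattern, intensity and extent along the axis, and Myod1, myogenin and Hey1 expression ratios should all be close to 1, within ordinary embryo-to-embryo scatter. Both groups should also resemble the wild types.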